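Automated pollen scoring is intended to give the proportion of living grains, by dividing stained objects by total grains. Some varieties bear stained blobs, probably leaked cytoplasm, which enter the first count alone. Extra slides merely make the inflated figure more precise, because replication cannot correct a mistake about what is being counted.

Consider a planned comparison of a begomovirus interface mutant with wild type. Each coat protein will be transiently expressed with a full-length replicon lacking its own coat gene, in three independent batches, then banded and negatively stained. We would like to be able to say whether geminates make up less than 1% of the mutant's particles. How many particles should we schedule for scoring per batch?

Any sample size presupposes that the objects counted are the ones intended. As blobs swell the count of living pollen, so doubles, two neighbouring but unfused shells, swell a count of geminates made by outline. With full-length DNA, a mutant wholly unable to form the geminate interface can make them abundantly and band like wild type. All three batches could agree on a healthy geminate fraction when the true value is zero.

The schedule must therefore allow for images that resolve each junction. Only pairs with a straight, full-width dividing line count as geminate. Score blind, recording rounded doubles, singles and ambiguous particles separately. If none of n classified particles is geminate, the approximate 95% upper limit is 3/n, so 300 gives about 1% and 400 gives 0.75%. This scheme has not been validated, and the limit means little if many pairs are unreadable. Plan on 400 classified particles per batch, and require clear full-width junctions in the matching wild-type sample.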